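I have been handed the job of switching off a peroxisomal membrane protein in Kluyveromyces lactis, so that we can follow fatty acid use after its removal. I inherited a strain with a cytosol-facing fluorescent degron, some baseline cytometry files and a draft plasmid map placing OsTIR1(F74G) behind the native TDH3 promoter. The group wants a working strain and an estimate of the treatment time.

Each reading I take will be background plus whatever protein survives ongoing synthesis and removal. Removal needs the receptor to connect target to ubiquitin ligase, and beyond a sufficient amount, more receptor cannot be assumed to help. It might even occupy the two partners separately, although that is unproven.

So I should revise that map. In Saccharomyces cerevisiae, TDH3 can cause more untreated degradation and poorer final depletion than moderate ADH1. I will make a moderate promoter my first choice and build a weak version beside it. Since the evidence comes from a few proteins in another yeast, I will retain the strong version as a check.

I will add 0.5 µM adamantyl-auxin and sample at 0, 15, 30, 60, 90 and 120 minutes. After subtracting untagged background, I will divide by time zero for the remaining fraction. The shortfall at time zero relative to tagged cells without receptor gives basal loss.

The strain with least residual protein and an acceptable baseline wins. An hour is my provisional estimate, unless this protein is exceptionally abundant.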